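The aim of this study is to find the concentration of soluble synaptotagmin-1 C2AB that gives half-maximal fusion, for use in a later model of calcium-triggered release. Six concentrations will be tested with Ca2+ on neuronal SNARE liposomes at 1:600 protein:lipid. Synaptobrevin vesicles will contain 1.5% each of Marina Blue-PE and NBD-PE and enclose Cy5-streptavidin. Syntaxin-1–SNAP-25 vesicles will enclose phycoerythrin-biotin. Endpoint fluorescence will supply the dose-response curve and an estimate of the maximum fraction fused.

A curve fitted straight to these endpoints would pass off a labeling-dependent amplitude as the fraction fused. In C2AB-stimulated reactions with Ca2+, reversing which vesicles carry the probes cuts the lipid signal steeply and reduces the content signal too.

We will therefore run each concentration in the stated and reversed orientations, using four batches matched for size, protein content and probe loading. Reactions will contain 0.25 mM lipid from each partner and 5 µM external unlabeled streptavidin. Both signals will be acquired together.

FRET standards from 1.5% to 0.5% of each dye will be made in both membrane types. We expect comparable curves, which would exclude unequal FRET efficiency as the source of a gap.

Each orientation will be fitted separately, since this design cannot show which is correct. A concentration will yield a fusion estimate only if both signals agree within batch variability and content mixing confirms fusion. If disagreement recurs in a fresh preparation, we will present both curves with their apparent midpoints and pass neither to the model as extent of fusion.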